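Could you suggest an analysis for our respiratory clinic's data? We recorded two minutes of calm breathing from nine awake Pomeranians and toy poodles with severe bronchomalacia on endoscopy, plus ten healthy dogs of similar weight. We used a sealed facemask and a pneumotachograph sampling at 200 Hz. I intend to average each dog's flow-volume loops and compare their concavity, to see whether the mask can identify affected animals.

Severely affected dogs can push most of their air out quickly, then exhale very slowly for roughly three quarters of expiration. That tail moves so little volume that your loops may show no scoop.

Plot flow and remaining volume against time instead. Measure from when flow drops below 25% of its expiratory peak until the next sustained inspiration, and divide by total expiratory time. Compare each dog's median over five to ten steady breaths, expecting larger fractions and earlier emptying with collapse. Exclude leaks and resting pauses, and remember that normal values cannot rule out disease.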